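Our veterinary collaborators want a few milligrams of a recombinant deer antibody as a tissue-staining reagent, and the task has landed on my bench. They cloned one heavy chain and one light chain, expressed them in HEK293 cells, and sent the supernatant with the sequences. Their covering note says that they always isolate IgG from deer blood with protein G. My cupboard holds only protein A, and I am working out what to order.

Most people would buy protein G on the strength of that note. But blood supplies a mixture of antibodies, and this single subclass may behave differently. I will identify the subclass, align its Fc with human IgG1, and inspect the residues contacting proteins A and G at the CH2–CH3 junction. If the protein A footprint is largely conserved, I will test a small portion below column capacity. Sequence only predicts binding, so I will compare heavy chain in the load, flow-through and eluate, ordering protein G if substantial intact antibody passes through.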